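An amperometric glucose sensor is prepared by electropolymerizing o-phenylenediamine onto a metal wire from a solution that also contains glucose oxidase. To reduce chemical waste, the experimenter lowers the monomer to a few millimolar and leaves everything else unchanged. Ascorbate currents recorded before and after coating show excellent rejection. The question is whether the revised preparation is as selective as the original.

The enzyme is captured during film growth, so dilution can change its loading. Interference equals ascorbate current divided by glucose current. Self-sealing keeps the numerator small, but the denominator depends on active enzyme and can shrink tens of times, despite the higher enzyme-to-monomer ratio. Equal rejection therefore does not imply equal selectivity.

Start at 300 mM monomer and economize on enzyme first, trying 1 mg/mL. Findings vary among laboratories, so check each dilution against several undiluted controls. Measure both currents at 1 mM, and choose the lowest ratio.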